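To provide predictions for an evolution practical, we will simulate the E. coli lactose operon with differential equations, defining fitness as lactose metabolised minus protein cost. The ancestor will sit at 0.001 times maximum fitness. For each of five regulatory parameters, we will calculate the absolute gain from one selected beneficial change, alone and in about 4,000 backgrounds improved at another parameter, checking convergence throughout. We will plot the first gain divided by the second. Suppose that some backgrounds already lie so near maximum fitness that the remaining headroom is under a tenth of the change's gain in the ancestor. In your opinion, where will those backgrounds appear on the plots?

I'll call the change's gain in the ancestor G and its gain in the improved background g, so the plotted value is G/g. Independent, additive effects would put it at 1. But the double mutant cannot exceed maximum fitness, so g can be no larger than the remaining headroom, which here is below G/10. Any positive g therefore gives a ratio above 10. Because these are absolute gains, the ancestor's very low fitness introduces no extra scaling.

I do need to consider whether g stays positive. Fitness includes protein cost, so a change that raises expression could push a nearly optimal background past its optimum. It would have to add more cost than lactose benefit, which is possible near the peak, but depends on the parameter pair. That would give a negative ratio, and the headroom alone cannot tell me how often it happens.

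I also wonder whether a tiny denominator could be mostly numerical error. With convergence checked, that should matter only for gains comparable to the solver tolerance. It could disturb the most extreme points, but would not bring them back towards 1.

So I expect these backgrounds at the high-fitness end, in a steep upper tail above 10 wherever the change remains beneficial. Headroom of G/100, for example, forces a ratio of at least 100. This is strong diminishing-returns epistasis, required by the fitness ceiling. None can lie between 0 and 10. I would mark any negative or undefined ratios separately, since a logarithmic axis would drop them.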